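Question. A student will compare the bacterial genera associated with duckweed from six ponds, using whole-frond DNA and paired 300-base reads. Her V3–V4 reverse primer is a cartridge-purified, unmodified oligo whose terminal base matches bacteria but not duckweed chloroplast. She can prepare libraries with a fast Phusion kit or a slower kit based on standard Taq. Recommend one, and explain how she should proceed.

Model answer. Wanted and unwanted templates are distinguished here by a single feature that the reaction itself may be able to alter. High-fidelity copying works by removing mispaired bases from a growing end, and a primer's end is subject to the same inspection. Once the distinguishing base has gone, both templates are accepted.

Phusion can perform this removal, and whole fronds supply abundant chloroplast DNA to benefit from it. The fast kit may thus yield mainly plant sequence, with too few bacterial reads to reveal differences among ponds. For duckweed that remains an inference, and the record elsewhere is divided by an unexplained exception in grapevine galls.

She should take the Taq kit. One terminal mismatch can be enough to exclude nearly all chloroplast, and Taq cannot proofread it away. Phusion becomes a reasonable choice if she reorders the primer with a phosphorothioate bond between the last two bases. Bacterial yields from galls cannot be assumed for fronds, so she should sequence a few extracts with both standard and selective primers, confirm that chloroplast almost disappears, and plan depth from her own lowest bacterial fraction.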